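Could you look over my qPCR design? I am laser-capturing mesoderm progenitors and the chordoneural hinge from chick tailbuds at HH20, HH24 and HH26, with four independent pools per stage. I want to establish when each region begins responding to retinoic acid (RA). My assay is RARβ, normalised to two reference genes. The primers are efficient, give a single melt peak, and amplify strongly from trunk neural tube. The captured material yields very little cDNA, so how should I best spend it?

Spend it on Crabp2 first. RARβ is only weakly expressed in the late chick tailbud even while RA signalling is active. That is a property of the gene in this tissue, so moving from a stain to qPCR does not make it a faithful reporter. Your trunk control validates the primers alone, and you could wrongly conclude that the response starts late or never.

1. **Change the main target.** Design Crabp2 primers, check their efficiency, and exclude amplification of Crabp1. Crabp2 has DR1/DR2 response elements where RARβ has DR5, although this is not proven to explain their different behaviour.
2. **Perturb spare tailbuds.** Grow matched HH19-22 explants for 24 hours in four conditions: vehicle, 5 µM RAR and RXR antagonists, 1-10 µM disulfiram to inhibit synthesis, and 100 nM all-trans RA. Capture your regions and process all conditions together.
3. **Calculate the response.** Subtract the mean reference Ct from the target Ct to get ΔCt. Subtract vehicle ΔCt from treated ΔCt to get ΔΔCt. With efficiencies near 100%, relative expression is 2^(−ΔΔCt). Make sure treatment leaves the references stable.
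4. **Let inhibition decide.** Accept Crabp2 where blocking RA lowers it. A rise with added RA is supportive, but does not tell you what drives normal expression.
5. **Run the time course.** Collect the neural and notochord parts of the hinge separately. Use leftover cDNA for Raldh2 and Cyp26a, which indicate synthesis and degradation, and for RARβ as a comparison.
6. **Check the anatomy.** Stain sibling sections for Crabp2. Expect positive mesoderm progenitors at HH20, a positive neural hinge by HH24, and a few positive distal notochord cells by HH26.

Those expectations come from modest amounts of qualitative staining, so your own inhibitor results should carry the argument. Report the values as target gene expression, since they do not measure RA concentration.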